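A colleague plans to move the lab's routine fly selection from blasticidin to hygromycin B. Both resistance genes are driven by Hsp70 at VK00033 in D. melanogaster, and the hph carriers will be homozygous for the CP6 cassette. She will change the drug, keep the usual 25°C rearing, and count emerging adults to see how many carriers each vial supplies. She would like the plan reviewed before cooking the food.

The plan is missing a developmental heat shock, and without it she risks killing her carriers. Sharing a promoter and site does not make the markers interchangeable. Blasticidin, puromycin and G418 resistance are all adequate there without induction, but hygromycin resistance is not. Too little enzyme from basal expression is the likely explanation.

If she is free to choose, nptII with 350 µg/mL G418 preserves her unheated routine. With hph, she should wait 24 hours after setting up on drug food, then immerse the vials three-quarters deep at 37°C for 30 minutes. The shallow immersion helps the parents survive. She should repeat this at two-day intervals for a week, keeping the vials at 25°C otherwise, then discard the parents and rear for another fortnight.

Her dose should come from a heated series covering at least 35 to 65 µg/mL, with heated solvent controls. The right one is the lowest that eliminates non-carriers without noticeably thinning the carriers. I would approve the plan once the baths and this titration are added.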